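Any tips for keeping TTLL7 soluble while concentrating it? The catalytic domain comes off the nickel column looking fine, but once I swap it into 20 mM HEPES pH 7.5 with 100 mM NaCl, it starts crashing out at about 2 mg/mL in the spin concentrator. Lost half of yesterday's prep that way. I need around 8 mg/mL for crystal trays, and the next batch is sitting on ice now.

Keep the salt up, as the drop to 100 mM NaCl is the likeliest problem. TTLL7 has basic microtubule-binding surfaces, and such proteins often need more. For the batch on ice, I'd use 20 mM HEPES pH 7.5, 300 mM NaCl, 5% glycerol, 5 mM MgCl2 and 0.5 mM TCEP. If your nickel buffer had 500 mM salt, stay there initially.

Before committing it all, concentrate small aliquots in 300 and 500 mM NaCl, each with and without 1 mM ADP, which may stabilise the fold. Spin hard and measure what stays soluble by Bradford, since nucleotide interferes at 280 nm.

The concentrator may also be contributing, because protein piles up at the bottom. Spin at about 2,000 g at 4 °C in five-minute bursts, mixing gently between them, and stop at the first haze. If you can, gel filter first to remove aggregates and leached nickel.

If it still crashes, try 50 mM each of arginine and glutamate, and check that the pH is at least a unit from your construct's pI. Failing that, cleave the tag or revisit the domain boundaries.

You may not need 8 mg/mL, either. If it tops out at 4 or 5, spin it and set a screen that day, aiming for precipitate in roughly a third to half of the drops.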